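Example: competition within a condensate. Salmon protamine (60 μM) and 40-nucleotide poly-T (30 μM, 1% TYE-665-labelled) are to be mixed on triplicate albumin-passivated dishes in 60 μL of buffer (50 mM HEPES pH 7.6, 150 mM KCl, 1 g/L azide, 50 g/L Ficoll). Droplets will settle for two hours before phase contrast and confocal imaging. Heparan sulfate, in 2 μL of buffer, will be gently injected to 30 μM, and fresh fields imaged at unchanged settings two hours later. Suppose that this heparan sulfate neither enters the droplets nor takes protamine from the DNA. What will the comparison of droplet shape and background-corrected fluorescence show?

A wrong answer here would be a change in the droplets that was attributed to heparan sulfate but arose from handling. Triplicates and fixed imaging settings would not reveal this, because every dish receives the same injection and the same extra two hours.

The injection could dilute or disturb the condensates. However, adding 2 μL to 60 μL lowers the protamine and DNA concentrations by only about 3%, and matching buffer leaves salt, pH and Ficoll unchanged. Appreciable dissolution would require a mixture very near its phase boundary. With roughly 1.2 mM each of positive and negative charge, and strong binding between arginine and DNA, that is unlikely at 150 mM KCl. Slight dilution also mainly changes the amount of dense phase, with little effect on its internal concentration. Any liquid droplets deformed by gentle pipetting should round up well within two hours.

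Elapsed time is the other candidate. Continued settling and fusion can enlarge droplets, making those near the optical section thickness appear brighter, but this scarcely affects the interiors of well-resolved droplets. Evaporation would have to raise the salt concentration appreciably, which is unlikely in a covered, humidified dish. A buffer-only injection would check both handling and ageing, while the use of fresh fields already limits bleaching.

Since the heparan sulfate neither enters the droplets nor removes protamine, the comparison should show essentially no change. The droplets will remain round, with similar background-corrected internal TYE-665 fluorescence and no appreciable release of DNA into the surrounding solution. Some may be larger through ordinary fusion, but the injection should not mimic displacement.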